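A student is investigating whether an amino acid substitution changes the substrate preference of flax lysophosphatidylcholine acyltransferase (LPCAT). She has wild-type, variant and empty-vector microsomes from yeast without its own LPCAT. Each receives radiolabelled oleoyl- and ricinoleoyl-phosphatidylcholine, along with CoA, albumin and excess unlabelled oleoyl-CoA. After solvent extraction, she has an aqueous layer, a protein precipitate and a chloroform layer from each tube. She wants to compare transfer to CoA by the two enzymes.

**1. Why could acyl-CoA counts conceal an effect of the substitution?**

They reflect survival as well as synthesis. The host membranes hydrolyse the ricinoleoyl ester about fivefold faster than the oleoyl ester, and albumin effectively guards only the latter. Unlabelled oleoyl-CoA offers no remedy. Almost all transferred ricinoleate becomes free acid, so both enzymes could appear oleate-specific whatever their real preferences.

**2. What should she measure and calculate?**

She should count each free acid after thin-layer chromatography of the chloroform layer. To measure acyl-CoA, she should wash the aqueous layer plus precipitate three times with chloroform, saponify, acidify, extract, separate and count. Each acyl group's transfer equals (acyl-CoA dpm + free acid dpm − combined empty-vector dpm) / specific radioactivity. She can then compare the enzymes' ricinoleate-to-oleate ratios.

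**3. How can she exclude direct release by a phospholipase?**

She should repeat the incubations with enough dithionitrobenzoic acid to exceed all free thiols. This removes CoA, so transfer followed by hydrolysis should almost cease, whereas CoA-independent release should continue.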